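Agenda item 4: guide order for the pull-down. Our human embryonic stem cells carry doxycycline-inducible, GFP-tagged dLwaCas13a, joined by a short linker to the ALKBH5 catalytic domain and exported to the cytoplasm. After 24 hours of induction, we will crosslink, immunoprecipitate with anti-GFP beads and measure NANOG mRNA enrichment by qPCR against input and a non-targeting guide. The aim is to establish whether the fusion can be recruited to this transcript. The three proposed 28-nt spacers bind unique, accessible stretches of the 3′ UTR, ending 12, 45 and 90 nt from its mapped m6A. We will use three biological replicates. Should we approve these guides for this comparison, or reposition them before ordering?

The quantity being measured is the fraction of NANOG mRNA recovered with the fusion, so guide position matters only insofar as it changes binding or recovery. Binding depends on pairing between a loaded spacer and accessible RNA. All three targets are unique and accessible, 28 nt is a standard spacer length for LwaCas13a, and this enzyme has no strong flanking-sequence requirement in mammalian cells.

The distances correspond to at most about 7, 27 and 54 nm of fully stretched RNA, and considerably less when it is coiled or folded. A short linker might therefore leave the catalytic domain better placed at one site than another, while Cas13 itself might crowd the nearest site. Those effects would bear on demethylation. Capture, however, runs from the RNA through Cas13 to GFP, and requires no contact between ALKBH5 and the methylated base. A reader protein on the m6A covers only a few nucleotides and is unlikely to exclude all three guides.

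The pool sizes are also workable. NANOG mRNA is plausibly present at tens to hundreds of copies per cell, against thousands or more of the induced fusion. Excess protein will give some nonspecific recovery, including any due to the ALKBH5 domain, but the non-targeting guide measures that background. Twenty-four hours is long compared with binding and spans several likely mRNA lifetimes, and cytoplasmic export places the fusion with most of the mature transcript.

Any demethylation that does occur could alter NANOG stability. A twofold change in abundance would shift input and immunoprecipitate together, so normalising each sample to its own input largely removes it. Crosslinking limits loss of complexes during washing, and three biological replicates should resolve the severalfold enrichment expected from useful recruitment.

Approve and order the three guides as proposed. Confidence is high that they suit this recruitment comparison, and their distances from the m6A give no reason to reposition them.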